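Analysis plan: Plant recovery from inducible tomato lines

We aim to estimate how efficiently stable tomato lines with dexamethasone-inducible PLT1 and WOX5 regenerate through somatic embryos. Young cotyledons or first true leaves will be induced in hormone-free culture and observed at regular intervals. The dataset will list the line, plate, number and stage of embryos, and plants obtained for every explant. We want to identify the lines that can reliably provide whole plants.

Induction will be local, from alginate beads. Adding 10 µM dexamethasone to the whole medium covers explants in globular structures that arrest before forming cotyledons, which can waste a month and leave no plants to analyze. Beads initiate fewer embryos, but these can complete development.

1. We will form beads by pipetting 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. The beads will spend more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. They will then pass into the same medium with 10 µM dexamethasone, or with solvent alone for controls. In the absence of an established loading time, we will begin with two hours.
4. Explants will lie on medium containing neither hormones nor dexamethasone, with several plates per line and treatment. Each will receive one bead on its adaxial surface as an initial choice.
5. From about week four, we will calculate cotyledonary embryos per starting explant for each plate. Globular structures will be excluded, since a culture can be full of them and still yield nothing.
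6. Embryos will be grown on, with roughly eleven weeks allowed from induction to shoots. We will then report rooted plants per starting explant, with variation among plates, keeping unresponsive explants in the denominator.
7. Any line that does no better than its solvent control will be checked for transgene induction.

The analysis will make no claim about the cause of arrest on medium. It could involve competition among embryos, high overall levels of PLT1 and WOX5, or induction that lasts too long. Whether a short pulse on medium would equal beads is also unresolved.

The evidence favoring beads covers one construct in Moneyberg+, so other constructs and cultivars will be reported separately. We will advance the lines that most consistently give rooted plants after bead induction.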